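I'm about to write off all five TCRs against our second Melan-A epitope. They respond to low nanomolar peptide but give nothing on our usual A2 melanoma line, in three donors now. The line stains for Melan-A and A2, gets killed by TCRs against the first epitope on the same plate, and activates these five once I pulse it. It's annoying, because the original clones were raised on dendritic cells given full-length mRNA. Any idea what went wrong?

My best bet is that the epitope needs the immunoproteasome, which dendritic cells express and resting melanoma cells largely lack. Low antigen plus modest avidity could also explain it. Neither pulsing nor first-epitope killing shows that this line presents the second epitope, so keep the TCRs for now.

- Give the line 100 to 500 U/mL IFN-γ for 48 to 72 hours, wash, and retest alongside untreated and pulsed cells. Recognition of your first epitope may fall if it's 26-35, which immunoproteasomes process poorly.
- If that rescues them, confirm with LMP7 knockout or ONX 0914, since IFN-γ also raises HLA and TAP.
- In parallel, test an unrelated A2+ line with high Melan-A, and A2+ dendritic cells with and without the mRNA. If only transfected cells work, overexpress Melan-A in your usual line to check whether antigen is limiting.

I'd shelve them for tumor targeting if several IFN-γ-treated lines, including a high expresser, stay negative while retaining Melan-A.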